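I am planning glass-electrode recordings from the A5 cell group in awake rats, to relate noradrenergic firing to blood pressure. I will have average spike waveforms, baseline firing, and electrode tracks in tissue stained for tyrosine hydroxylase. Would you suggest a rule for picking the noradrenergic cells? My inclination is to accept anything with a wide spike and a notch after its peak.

Width and notch rules fail in rat A7, where widths overlap and most candidates are unnotched, though A5 need not behave alike. If it does, you would lose most of your cells. Divide onset-to-trough time by the time from onset to the post-peak baseline crossing; A7 candidates exceed about 1.7. Plot this ratio and trough time, marking regular, roughly 1 Hz cells among stained neurons. If the ratio separates them better, cut at its gap, blind to blood pressure. Otherwise keep trough time if it works, or use histology and firing. Always require a location among stained neurons.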